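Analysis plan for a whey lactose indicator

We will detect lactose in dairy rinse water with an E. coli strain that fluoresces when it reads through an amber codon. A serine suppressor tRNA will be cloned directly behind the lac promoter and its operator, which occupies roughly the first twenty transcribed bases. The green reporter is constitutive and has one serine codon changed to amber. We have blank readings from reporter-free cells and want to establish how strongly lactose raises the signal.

The construct needs one change before data collection. As drawn, the tRNA will carry the operator on its 5′ end. Although RNase P removes natural leaders, a foreign extension can abolish suppression, making every sample appear lactose-free.

We will leave the operator in place and follow it with a hammerhead ribozyme, the mature tRNA, a processable 3′ trailer and a terminator. Cleavage must fall immediately before the tRNA's first nucleotide, so that junction will contain no spacer or scar. The ribozyme's 5′ arm will be complementary to the tRNA's first several bases.

We will measure fluorescence per optical density, with and without lactose, for the direct fusion, the ribozyme construct and a catalytically dead version. A constitutive suppressor will verify the reporter. Induction will be calculated as induced signal divided by uninduced signal. Rescue by the active ribozyme alone will indicate that cleavage is required.

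Support for this design is narrow, so these controls will decide whether it holds for our tRNA. A native tRNA leader remains an untested substitute.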